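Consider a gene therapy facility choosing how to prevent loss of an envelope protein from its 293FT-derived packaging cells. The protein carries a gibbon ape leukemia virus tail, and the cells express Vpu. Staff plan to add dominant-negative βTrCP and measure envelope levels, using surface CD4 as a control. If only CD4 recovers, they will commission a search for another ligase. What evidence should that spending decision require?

The telling detail is this tail paired with Vpu. Vpu's inhibition of infectivity with such an envelope requires βTrCP, yet survives a dominant negative that restores CD4. If side effects of the construct are responsible, a different readout might behave differently, but a failure to restore envelope levels would still be weak grounds for exclusion.

Repeat the measurement with MLN4924 (1 μM, 24 hours) and separately with dominant-negative Cullin1 (100 ng per 35 mm dish). Include cells lacking Vpu, vehicle and empty-vector controls, and CD4. If either treatment rescues the envelope, knock out both βTrCP genes and sequence all alleles. Restore each individually, making sure to include βTrCP2, on which Vpu chiefly depends for degrading CD4 and tetherin. βTrCP is required if envelope loss largely ceases and then reappears on restoration.

Vpu's serine mutant offers a supporting comparison, although it can also lose AP-1/AP-2 binding and so need not match wild type in the knockout.

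The facility should fund these tests first and defer the wider search.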